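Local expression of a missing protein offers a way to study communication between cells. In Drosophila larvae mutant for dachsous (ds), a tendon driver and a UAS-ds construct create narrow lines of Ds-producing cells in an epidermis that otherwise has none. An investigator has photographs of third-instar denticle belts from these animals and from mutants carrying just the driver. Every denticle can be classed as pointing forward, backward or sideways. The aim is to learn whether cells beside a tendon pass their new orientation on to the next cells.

A row's polarity arises from three contributions: the mutant's underlying pattern B, any nonspecific effect N of expressing the construct, and true signalling S through bridges between Ds and Fat (Ft). The existing groups therefore measure:

E = B(ds) + N + S

E₀ = B(ds)

Their difference is N + S. Taking the farthest altered row as the range assumes that N is zero, yet distant rows can shift where bridges cannot form. Two cells out, N may be the entire change.

To isolate N, set S to zero by driving the identical construct in ft− larvae. These need their own driver-only baseline, since B(ft) differs from B(ds), most of all in rows 2–4:

C = B(ft) + N

C₀ = B(ft)

If N is similar in both mutants, it follows that **S = (E − E₀) − (C − C₀)**.

The procedure comes from this equation.

1. Breed all four groups on matched backgrounds. The ft− pair outranks a wild-type positive control, which cannot isolate N.
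2. Establish distances from cell outlines, allowing for tendon gaps and crooked rows. Rows 1, 2, 4 and 5 normally lie at distance one, and rows 0 and 6 at distance two. Row 3 has a source on each side and cannot settle the question.
3. With genotypes hidden, compute (anterior − posterior)/(anterior + posterior + sideways) per row and larva. Use at least five larvae per group initially, adding more as their variance requires.
4. Estimate S and its confidence interval. Its standard error is √(Σs²/n), summed over the four groups, where s² is the variance between larvae and n is their number.
5. Take the range as the last distance in an unbroken run of specific shifts toward the source.
6. Confirm that C shows no clear repolarisation beside tendons. Then compare row 0 with row 1 and row 6 with row 5, since relay predicts that they change together.

The cause of N is unknown, and the evidence against weak relay is limited, so report the interval even when it includes zero.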